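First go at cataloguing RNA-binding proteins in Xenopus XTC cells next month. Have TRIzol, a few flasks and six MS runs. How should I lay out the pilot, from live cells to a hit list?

I'd use OOPS (orthogonal organic phase separation), spending the six runs on three UV-crosslinked samples and three paired no-UV controls from independent cultures.

Grow one 10 cm dish per sample to about 80% confluence, since flask plastic blocks 254 nm light. Rinse with PBS diluted to 70% for amphibian cells, drain, and irradiate uncovered at 254 nm, starting at 400 mJ/cm². Scrape immediately into 1 ml TRIzol, add 200 µl chloroform and spin at 12,000 g for 15 minutes at 4 °C. Keep the interphase and repeat the extraction twice.

Precipitate with methanol, resuspend in TEAB with a little SDS, heat, cool and digest overnight with RNase A/T1. Extract once more, now keeping the organic phase, which contains the released proteins. Precipitate, digest with trypsin and run label-free, injecting equal fractions so that the controls stay low.

Search against the Xenopus laevis proteome, grouping indistinguishable L and S homeologs. Call hits with two peptides and at least twofold enrichment at 5% FDR in limma, listing separately those found in all UV samples but no controls. Expect plenty of hnRNPs and ribosomal proteins.

Before committing MS time, try 200, 400 and 800 mJ/cm² on spare dishes. Choose the lowest dose that removes most RNA from the aqueous phase, and confirm UV-dependent protein recovery by silver stain, since a few crosslinks can move RNA with little protein. If protein is scarce, try 0.1% formaldehyde for 10 minutes, quenched with 125 mM glycine. It can recover much more from mammalian cells but may include indirect partners, so check yield and RNase dependence in XTC cells first.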